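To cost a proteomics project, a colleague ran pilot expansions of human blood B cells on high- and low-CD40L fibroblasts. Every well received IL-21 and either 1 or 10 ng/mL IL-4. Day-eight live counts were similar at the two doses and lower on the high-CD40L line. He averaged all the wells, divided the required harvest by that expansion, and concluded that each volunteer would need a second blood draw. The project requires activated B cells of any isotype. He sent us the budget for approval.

The second draw may be unnecessary, because the budget rests on a recipe that probably wastes cells. In cultures with CD40L feeders and IL-21, IL-4 can already reduce survival and yield at 1 ng/mL. Similar counts at two positive doses therefore do not show that it is harmless. High CD40L worsens the effect, so the line that looked poor could be excellent without IL-4. His overall average describes neither line at its best.

As no particular isotype is needed, he should rebuild the estimate around roughly 10 ng/mL IL-21 alone.

1. He should repeat the pilot with IL-4 truly absent or present, crossed with both lines and two feeder densities. Wells should be replicated and randomised, with several donors represented.
2. He should collect viability and absolute live B-cell counts on day eight.
3. With levels coded −1 and +1, he should fit main effects and interactions and discard unsupported terms. Taking A as IL-4 and B as expression gives y = b0 + b1·A + b2·B + b12·A·B. The high line's advantage is 2(b2 − b12) without IL-4 and 2(b2 + b12) with it. A negative b12 marks antagonism.
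4. He should inspect individual wells, coloured by factor level, and judge the feeders within each IL-4 group.
5. He should refine influential doses using a three-level Box–Behnken design with squared terms, then validate the recipe in new volunteers.
6. Only then should he divide the required harvest by a cautious expansion estimate for that recipe and convert the answer to blood volume.

Validation matters because little is known about how this effect varies among donors and feeder clones. Any future IgE arm would need its own budget, starting from about 4,000 low-expressing feeders per 1,000 B cells and IL-4 given only at seeding, titrated from 0.1 ng/mL.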